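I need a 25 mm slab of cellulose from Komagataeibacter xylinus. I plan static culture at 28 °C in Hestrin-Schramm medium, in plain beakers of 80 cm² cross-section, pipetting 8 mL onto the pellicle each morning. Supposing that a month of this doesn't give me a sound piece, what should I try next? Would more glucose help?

Before changing the recipe, notice that you are raising a liquid level around something that only floats. When growth happens where liquid meets air, the old layer has to stay there to be extended. If it goes under, growth starts afresh overhead.

Your 8 mL is just 1 mm of depth, but that is enough to submerge a pellicle as it gains weight. The likely disappointment is a pile of unbonded sheets, a new one every two or three days, and extra glucose would do nothing to hold them in place.

So try anchoring the first pellicle. Hang woven stainless steel mesh from the rim, rigid and level, and fill with inoculated medium until the meniscus sits at it. Choose openings near 1 mm, because the cellulose must grow into them. It merely rests on 0.2 mm mesh, while 2 mm grips so hard that you lose more at harvest. Once the pellicle has formed, begin your 8 mL feeds, leave the mesh in, and allow about a month of feeding before peeling off the slab.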